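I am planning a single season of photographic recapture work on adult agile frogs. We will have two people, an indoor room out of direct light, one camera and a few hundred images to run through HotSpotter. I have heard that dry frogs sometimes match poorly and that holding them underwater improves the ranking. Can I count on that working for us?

Yes. Under those conditions, a frog held underwater has its true match ranked first almost every time. Held dry, it misses first place in roughly 5–20% of searches, and swimming loose it misses in around 20%.

The hold works by giving you the same view of the leg markings at each capture. The water's contribution is most likely the loss of shadows from bumpy skin, which HotSpotter often matches on dry animals but not on submerged ones. Your gain could be modest against dry pictures on a blank surface, as background pattern may be behind a good deal of that gap.

Fill an unpatterned container with a little clean water. Ask your partner to take the frog by the ankles with its back facing up, dip it briefly under, and gently bring the hind legs back to the same position each time. Shooting straight down without flash is one good way to get the picture.

You already have the second pair of hands, so use this routine from the first capture.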